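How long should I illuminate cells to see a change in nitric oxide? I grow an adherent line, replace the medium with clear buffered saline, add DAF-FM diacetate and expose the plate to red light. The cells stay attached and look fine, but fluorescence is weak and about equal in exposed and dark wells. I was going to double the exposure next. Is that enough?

Keep the exposure as it is and repeat with pyruvate first. Saline alone supplies no respiratory substrate, and unfed cells can give both a weak baseline and no light response.

Expose them at 37°C in DPBS containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. On that plate, also include your current saline and any other fuel you want to use, with foil-covered controls for each. Read immediately and over the next few hours. Work out 100 × (exposed − sham)/sham within each buffer, and show raw fluorescence too, since small denominators exaggerate changes.

Don't just grab whichever fuel is on the shelf. Pyruvate can support an increase of about 15%, whereas succinate can turn it into a decrease of about 20%. Glucose is not an established substitute. The reason for the reversal is unproven, and the evidence is confined to one retinal line, wavelength and dye, which is why you should compare buffers yourself.

If a response appears, check it with a nitric oxide scavenger and illuminated cell-free dye. After that, explore longer exposures at constant irradiance.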